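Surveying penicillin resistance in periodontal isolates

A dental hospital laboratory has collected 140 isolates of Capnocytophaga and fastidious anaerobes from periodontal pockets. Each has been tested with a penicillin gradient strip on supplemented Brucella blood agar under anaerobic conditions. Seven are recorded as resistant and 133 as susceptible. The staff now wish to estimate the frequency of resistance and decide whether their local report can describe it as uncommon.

The apparent 5% is probably an underestimate. In these organisms, strips tend to read penicillin minimum inhibitory concentrations (MICs) too low and may miss something like half of the resistance. A confidence interval does not cover this bias. Evidence for its size is thin, and genera may differ, so measure it locally instead of doubling the rate.

1. Retest the apparently susceptible isolates by agar dilution, taking all 133 or a random sample. This is the essential step, because missed resistance lies only in that group. Confirm the seven resistant isolates alongside them.

2. Prepare doubling dilutions of penicillin spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Apply about 100,000 colony-forming units per spot, and include reference strains and drug-free plates.

3. Read after 48 hours of anaerobic incubation, extending only if the drug-free controls grow poorly. Use the same breakpoint for both methods.

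4. Compare the results. At least 90% of MICs should agree within one doubling dilution, and at least 90% of categories should match. Note whether disagreements merely straddle the breakpoint.

5. Divide false-susceptible results by reference-resistant isolates to obtain the very major error rate, aiming for 3% or less. Dividing by all isolates would disguise poor detection. If you sampled, first scale the sampled counts up to the whole susceptible group.

6. Report the agar dilution rate. With a random sample, estimate it as p + (1 − p)q, where p is the fraction of all isolates that were strip-resistant and confirmed, and q is the fraction of retested strip-susceptible isolates that proved resistant.

Where agar dilution is unavailable, a nitrocefin beta-lactamase test is a reasonable cross-check, although a negative result cannot exclude resistance. Give the count, percentage and confidence interval as strip results. Add that strips can miss penicillin resistance in these organisms, that susceptible results were unconfirmed, and that the true frequency may be substantially higher.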